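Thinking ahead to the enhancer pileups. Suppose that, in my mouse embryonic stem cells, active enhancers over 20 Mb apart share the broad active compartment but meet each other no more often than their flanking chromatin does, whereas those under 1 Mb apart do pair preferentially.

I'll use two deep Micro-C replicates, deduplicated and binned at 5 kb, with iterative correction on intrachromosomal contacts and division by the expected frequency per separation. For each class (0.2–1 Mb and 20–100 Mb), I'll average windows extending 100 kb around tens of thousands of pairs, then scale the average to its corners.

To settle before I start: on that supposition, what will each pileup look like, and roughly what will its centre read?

A contact must be cross-linked, digested, ligated and mapped before it is counted. Enhancers may yield ligatable ends more readily than their flanks, or lose fragments through overdigestion. Uncorrected, a 20% recovery advantage at each anchor would create a 1.44-fold centre. Iterative correction removes this kind of per-bin factor, so little of it should reach the pileup.

Balancing can introduce a smaller effect of its own. It forces every bin to have the same intrachromosomal total, so real extra contacts at short range slightly depress an enhancer's remaining contacts. If preferential pairing adds 2% to that total, the distant central row and column fall by about 2% and their intersection by about 4%. A centre as low as 0.8 would require an excess of about 12% of all contacts. A few modestly enriched partners occupy only a small share of a bin's total, so a slight dip is more plausible than a pronounced hole.

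Division by the expected frequency then removes distance decay but leaves compartment enrichment. Because the supposed compartment is broad, it raises the centre and corners of these windows almost equally, and corner scaling cancels it. Most individual distant pixels will be empty, but averaging before scaling avoids dividing by empty corners and leaves only a grainier image.

The 0.2–1 Mb pileup should therefore show a distinct central spot fading to corners of one, possibly with faint stripes along the anchor axes. Its height depends on the pairing strength, which the supposition does not fix, although roughly 1.2–2 would be reasonable. The 20–100 Mb pileup should be essentially flat and noisier, with a centre of about 1.0, perhaps a few percent lower. Sharing the active compartment will not by itself produce a central dot.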